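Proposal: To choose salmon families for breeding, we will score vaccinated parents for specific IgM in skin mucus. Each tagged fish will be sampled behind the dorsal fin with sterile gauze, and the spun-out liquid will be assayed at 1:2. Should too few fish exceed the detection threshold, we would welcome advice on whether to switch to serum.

Review: The score depends on a scarce protein getting out of a mass of fibres. Such materials offer abundant weak contacts and can withhold dissolved molecules. Microscopists meet something similar when they embed microbes in agarose before labelling them: the background brightens, possibly because the gel keeps dye.

They observe the solid and see too much, whereas you will observe the liquid and see too little. Gauze lowers specific IgM, presumably by binding it, so modest responders could be rejected as nonresponders. Serum would track mucus IgM only moderately.

I would change the absorbent first. Losses from salmon mucus are selective: gauze spares complement C5 but loses IgM, medical wipes do the reverse, and cotton loses both. Treating every family identically will not rescue signals pushed below detection. Scrape about twenty spare fish, split each sample among wipe, gauze and no absorbent, and spin through 0.45 µm filters. Assay matched aliquots on one plate, and adopt wipes if they recover IgM well from both weak and strong samples.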